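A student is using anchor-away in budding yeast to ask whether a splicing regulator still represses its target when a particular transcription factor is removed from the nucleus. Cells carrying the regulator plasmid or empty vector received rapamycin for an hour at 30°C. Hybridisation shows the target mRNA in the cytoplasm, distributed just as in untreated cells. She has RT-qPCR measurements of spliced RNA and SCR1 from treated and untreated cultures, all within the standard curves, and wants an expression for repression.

Most people would divide the construct signal by the empty-vector signal, and following the RNA shows that this is right here.

Suppose mature mRNA is made at rate p and decays with rate constant k. The control approaches a level of p/k. A regulator that removes a fraction r of production gives p(1 − r)/k. Dividing cancels p and k, so r = 1 − S(construct)/S(empty vector), where S is spliced RNA normalised to SCR1.

This estimate fails when k becomes so large that both signals sink towards background. That can happen when export is blocked and the nuclear exosome attacks retained transcripts. One would then remove Rrp6 and harvest while the control was still plentiful.

Here the anchored protein is a transcription factor, and the message reaches the cytoplasm normally. Nothing is trapping it, so she can keep her strain and apply the formula separately to treated and untreated cultures. Labs differ on how much retention depletes a message, so if she later anchors an export factor, she should check her empty-vector signal afresh.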